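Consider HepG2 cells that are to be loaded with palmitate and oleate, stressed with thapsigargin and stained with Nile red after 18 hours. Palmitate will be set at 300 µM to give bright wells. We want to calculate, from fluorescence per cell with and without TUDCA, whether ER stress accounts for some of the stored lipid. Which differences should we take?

At palmitate load p, fatty acids give F(p), adding thapsigargin gives T(p), and TUDCA pretreatment gives U(p). Thapsigargin therefore contributes T(p) − F(p), and rescue is R(p) = T(p) − U(p).

Background cancels, yet R still depends on load. In one iPSC-derived hepatocyte line, it is positive at 0–50 µM and vanishes at 200 µM. Hence R(300) cannot stand in for R(50).

For HepG2, measure R(0), R(50) and R(300), using 25 µM oleate, 1 µM thapsigargin, 500 µM TUDCA and equal albumin. Work where R is clearly positive, and credit ER stress once an unrelated chaperone also lowers lipid and stress markers.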